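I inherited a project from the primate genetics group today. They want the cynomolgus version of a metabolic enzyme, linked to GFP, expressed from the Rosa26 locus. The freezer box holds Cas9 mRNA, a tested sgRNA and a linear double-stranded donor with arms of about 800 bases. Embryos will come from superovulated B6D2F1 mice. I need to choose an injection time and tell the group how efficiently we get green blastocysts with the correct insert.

Most people would start with late 2-cell injection, a standard choice for a large insert. Is there any reason for me to depart from it?

There would be if I were injecting cynomolgus embryos. In those, zygotes are the default, because knock-in drops after the first division and again after the second. But only the coding sequence here comes from a monkey. The cells doing the repair are mouse blastomeres, with the long G2 phase and open chromatin of that species' 2-cell stage. I can expect around double the zygote rate, so I will use the usual timing.

First, I will schedule injections for 45–48 hours after hCG and inject both cells of each embryo.

Second, I will make up the mix with the donor and Cas9 mRNA each at 100 ng/µl and the sgRNA at 50 ng/µl.

Third, I will lower Polq so that microhomology-mediated end joining takes fewer of the breaks. That needs CasRx mRNA at 100 ng/µl plus three or four guides against the transcript at 50 ng/µl apiece. It often gives about another doubling, though some loci barely respond. I won't substitute siRNA, which is unreliable for Polq in these embryos. I will also leave Ku70 and Rad52 alone, since lowering them helps inconsistently and suppressing all three harms development.

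Fourth, I will give part of every collection control guides in place of the Polq guides, run at least three rounds and compare groups from the same collection. Quantitative RT-PCR will tell me whether the transcript really dropped.

Finally, I will count green blastocysts against the total injected, so that dead embryos count as failures, and sequence across both ends of the insert. My report should mention that little is known about the knockdown's effects elsewhere in the genome. I can now book the rig for the 2-cell session.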